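Dear colleague,

A zebrafish researcher would reasonably take intact fibres to mean sound muscle. But steroid-weakened larvae can look undamaged until warmth sets them swimming, probably because resting puts too little force on the fibres.

Likewise, cells depleted of one export protein deliver small amounts of cargo almost normally and lag with large amounts, probably because its substitute cannot keep up. Light duty disguises both weaknesses.

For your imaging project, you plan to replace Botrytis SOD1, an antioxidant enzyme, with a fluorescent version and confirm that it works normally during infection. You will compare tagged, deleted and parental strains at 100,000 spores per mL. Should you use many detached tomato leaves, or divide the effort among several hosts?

You want to certify a part as functional, and a faulty part passes any test that scarcely uses it. Tomato could be your resting larva or lightly loaded cell, with plant oxidants as the presumed load. You might then approve a tag that cripples the enzyme.

Choose several hosts. Detached tomato can largely hide even complete loss of detoxification genes, although why remains unproven. Test it in parallel with attached bean, Nicotiana benthamiana and Arabidopsis, using three runs of five plants per host, and fit strain × host. Trust the tag only where the deletion is clearly impaired and the tagged strain matches the parent. If it falls short, check whether burst-impaired Arabidopsis helps it more than the parent, which would implicate host oxidants.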